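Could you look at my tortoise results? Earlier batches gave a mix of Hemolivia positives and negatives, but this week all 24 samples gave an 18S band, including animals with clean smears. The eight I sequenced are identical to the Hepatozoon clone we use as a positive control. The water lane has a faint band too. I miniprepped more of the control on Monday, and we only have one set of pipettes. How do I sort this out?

Your control plasmid has almost certainly contaminated the PCRs, probably through the pipettes used for Monday's miniprep. The water band and eight sequences identical to the clone both point there, so treat this week's results as invalid.

Discard the opened water, primer dilutions and PCR reagents. Clean the bench, racks and removable pipette shafts with freshly diluted 10% household bleach, leave it for ten to fifteen minutes, then rinse well and dry. Ethanol won't destroy DNA, and autoclaving alone is unreliable. Use filter tips, and set up away from minipreps and gels, ideally with borrowed pipettes.

First run six to eight water blanks with fresh reagents and no positive control. If bands persist, replace the primer stocks and set up in another lab. Once the blanks are clean, test a few of this week's extracts, your extraction blank if you have one, and some earlier negatives unopened since before Monday. If the clone appears in the extracts, re-extract the batch from blood. A PCR pairing a vector primer with an insert primer can confirm plasmid contamination directly.

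Earlier batches with clean blanks should stand. In future, keep the plasmid stock elsewhere and use about 1,000 copies per reaction, added last, or switch to a known Hemolivia extract. A second pipette set reserved for PCR setup would be money well spent.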